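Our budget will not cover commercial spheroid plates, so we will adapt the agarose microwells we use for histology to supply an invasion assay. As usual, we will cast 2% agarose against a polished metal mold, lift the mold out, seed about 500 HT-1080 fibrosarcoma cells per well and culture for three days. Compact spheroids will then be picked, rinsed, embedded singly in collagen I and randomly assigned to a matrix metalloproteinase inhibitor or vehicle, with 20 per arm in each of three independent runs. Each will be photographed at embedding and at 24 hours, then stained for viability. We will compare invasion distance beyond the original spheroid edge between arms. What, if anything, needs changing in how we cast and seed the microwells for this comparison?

The comparison requires microwells that yield compact, living spheroids, release them intact, and leave behind nothing that could mimic or mask the inhibitor's effect. Routine histology use supports the casting method itself, and agarose provides the non-adhesive surface that aggregation needs. What that use does not establish is suitability for live transfer into collagen, so the transfer deserves the closest look.

Retrieval is the first concern, since spheroids for histology can be processed without leaving the gel. However, cells do not attach to agarose, and a well that releases a rigid mold is open at the top. Only compact spheroids will be taken forward, and the photograph at embedding will show their condition. Because assignment follows picking, handling damage cannot systematically favour either arm.

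Carryover is the next. A coating of agarose could obstruct contact with collagen, but a set 2% gel does not melt at 37 °C, and the cells sit on it rather than within it. Loose fragments are dealt with by the rinse. The metal mold is removed before seeding, and any trace residue or surface marking would be common to both arms. Toxicity severe enough to undermine the assay would appear in the viability stain of the vehicle group.

Size could matter if it produced a dying core. Five hundred cells about 15 µm across would pack into a sphere of roughly 140 µm, and two or three doublings would bring that to around 220 to 280 µm. This is large enough to pick and below the size at which substantial necrosis is expected. Uneven seeding will add some variation, but each spheroid is measured from its own starting edge, and randomization distributes the remaining differences.

Finally, the preparation must leave an effect available to detect. HT-1080 cells use membrane-bound metalloproteinase activity to invade collagen I, and aggregation on agarose does not remove that capacity. The inhibitor is applied after the spheroids leave the wells, so the agarose cannot alter its dose. Viability staining addresses killing as an explanation for reduced invasion, and three independent runs cover variation between preparations.

None of these concerns warrants a change to casting or seeding. The microwells should be used as planned.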